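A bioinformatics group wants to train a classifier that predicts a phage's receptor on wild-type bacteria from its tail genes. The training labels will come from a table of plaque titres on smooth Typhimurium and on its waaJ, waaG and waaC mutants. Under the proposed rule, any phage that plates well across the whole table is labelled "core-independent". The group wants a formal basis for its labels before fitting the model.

Consider a simple model in which the infection rate is k = cA + eB. Here A and B are the rates through the core and through a protein, c is 1 when the needed sugar is present, and e is 1 when the protein is exposed. Otherwise each is 0.

If O-antigen hides the protein, wild type gives k = A. A truncation that removes the sugar also removes O-antigen, giving k = B. Even a modest B can yield normal plaque counts, so the rule can label a strictly core-dependent phage as independent, and the classifier will learn that error.

Testing dependence requires c = 0 while e stays 0. For the branch galactose, ΔwaaB provides this, as long as silver staining shows a normal O-antigen ladder.

Therefore, divide each ΔwaaB titre by the wild-type titre, and each truncation titre by that on rough, complete-core ΔwaaL. Because plaques reflect rates poorly, also measure adsorption on every strain as 1 − (supernatant titre / cell-free titre).

Assign "requires branch galactose" where ΔwaaB resists and complementation restores infection. Where it stays sensitive, record main-chain dependence as unknown.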